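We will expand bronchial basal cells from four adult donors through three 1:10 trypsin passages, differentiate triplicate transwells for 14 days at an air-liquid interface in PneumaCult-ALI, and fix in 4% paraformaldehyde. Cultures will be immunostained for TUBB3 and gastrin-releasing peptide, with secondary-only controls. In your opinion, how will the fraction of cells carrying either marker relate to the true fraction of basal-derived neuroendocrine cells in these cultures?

The fraction of cells positive for TUBB3, gastrin-releasing peptide or both should be a reasonable estimate of the basal-derived neuroendocrine fraction. Using both markers captures cells that either alone would miss, and the secondary-only controls set the background.

Neurons also express TUBB3, so any carried over from donor tissue could inflate the count. To matter, however, they would have to survive in numbers comparable to the neuroendocrine cells. Airway neuronal cell bodies are sparse and lie in ganglia beneath the epithelium, while the fibres entering it have no nuclei and degenerate once severed. Any adult neuron that was collected would be unlikely to survive repeated trypsinisation in basal cell medium. It also could not divide, so three 1:10 passages would dilute an already tiny contribution roughly a thousandfold.

Neuronal carryover is therefore negligible, and the straightforward interpretation holds. Count marker-positive cell bodies against total nuclei, average the three transwells for each donor, and report the four donor values as estimates of the neuroendocrine fraction at day 14.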